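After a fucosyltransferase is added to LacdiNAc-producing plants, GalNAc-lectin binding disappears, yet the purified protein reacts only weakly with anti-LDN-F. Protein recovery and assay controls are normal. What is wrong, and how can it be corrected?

Most likely many antennae carry fucosylated GlcNAc with no GalNAc. Lectin binding disappears whether GalNAc is masked by fucose or absent, so its loss can overstate conversion to LDN-F. I'd consider these causes:

1. The fucosyltransferase gives a mixture. In Nicotiana benthamiana, hybrid pufferfish FucT9a can yield substantial fucosylated terminal GlcNAc and limited LDN-F. Whether GalNAc is never added or later removed is unclear. Switch to Schistosoma mansoni FucTD or FucTE, which tend to give mostly LDN-F without that side product, and confirm on your own protein. If you must keep your enzyme, try titrating its strain from OD600 0.02 to 0.3 with the other strains fixed. A late Golgi anchor may not help, as the hybrid already has one.
2. GalNAc transferase expression has fallen through silencing or competition. Check its transcript, and replace the fucosyltransferase with an unrelated gene in the same vector as a control. Add P19, increase the GalNAc transferase dose or use different promoters.
3. LacdiNAc is fucosylated, but the antibody sees it poorly. It may have been scarce to begin with, or the enzyme may add fucose in another position or more than once. For scarce LacdiNAc, boost the GalNAc transferase or suppress the hexosaminidases that trim it. For the wrong product, change enzyme as above.

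The quickest way to separate these is MALDI of the glycans from protein made with and without the fucosyltransferase. Release them from tryptic peptides with PNGase A, because plant core fucose blocks PNGase F. Record spectra before and after combined beta-N-acetylglucosaminidase and beta-N-acetylhexosaminidase digestion, which removes unfucosylated antennae. LDN-F and fucosylated GlcNAc both survive, with the latter 203 Da lighter on the same core. Plenty of the lighter product points to the first two causes, whereas retained GalNAc with gains of 146 Da points to the third. Confirm by MS/MS, since mass alone can't distinguish core from antennary fucose, or one LacdiNAc from two bare GlcNAc antennae.

Without MS, treat the protein with an alpha-1,3/4-fucosidase and repeat the lectin blot. Restored binding means at least some GalNAc was present but masked. No recovery suggests it is missing, provided the same digest works on a known LDN-F control.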